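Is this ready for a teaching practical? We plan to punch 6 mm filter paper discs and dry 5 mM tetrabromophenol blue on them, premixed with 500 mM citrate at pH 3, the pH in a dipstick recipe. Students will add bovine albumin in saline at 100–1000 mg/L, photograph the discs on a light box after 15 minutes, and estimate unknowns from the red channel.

Best answer: Your buffer conditions were chosen for one format and are being used in another. An indicator dried on paper doesn't necessarily respond best where its original recipe or solution pKa suggests. The reason is unsettled, although the rewetted spot need not have the pH of the stock.

Here the borrowed setting is pH 3. It should give a pleasing yellow blank, but also a shallow calibration, and your concentrated buffer may flatten it further. Students would get scattered estimates and blame their pipetting.

On filter paper, this dye can give two to three times the slope at pH 4. Start there, with 100–250 mM citrate, and dry the dye and buffer separately. Before the class, run triplicate calibrations at pH 3, 4 and 5 in one session. Compare slope, linear range and detection limit, and don't reject a condition just because its blank looks greenish. Then vary the citrate strength. Weaker buffer can steepen the line, but at 10 mM expect linearity only to about 750 mg/L, so keep enough to cover your top standard.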